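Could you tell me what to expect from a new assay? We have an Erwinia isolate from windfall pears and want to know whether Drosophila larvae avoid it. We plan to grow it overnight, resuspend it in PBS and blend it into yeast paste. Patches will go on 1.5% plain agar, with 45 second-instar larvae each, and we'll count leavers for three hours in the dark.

You are asking a microbe to show what it can produce while giving it very little to work with. Under those conditions, a missing nutrient can pass for a missing ability. Some strains of the skin yeast Malassezia look like poor pigment makers on a minimal detergent-based agar but darken well elsewhere, possibly because that agar lacks added sulfur.

Your equivalent of pigment is whatever repels the larvae. I suspect they will stay, and that you could dismiss a repellent isolate. With Erwinia carotovora Ecc15, larvae leave quickly on nutrient agar but remain on plain agar, despite the yeast paste. Those stationary-phase cells apparently need nutrients from the plate to become active again. Whether yours do is an open question.

To find out, put the same mixture on LB agar and plain agar, and let the patches rest for 30 minutes before adding larvae. Include Ecc15 and clean yeast on LB. Departure from your isolate only on LB would show that the plate matters. If larvae stay on both while leaving Ecc15, try a longer assay, since some bacteria are avoided slowly, and confine any negative conclusion to the conditions you tested.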